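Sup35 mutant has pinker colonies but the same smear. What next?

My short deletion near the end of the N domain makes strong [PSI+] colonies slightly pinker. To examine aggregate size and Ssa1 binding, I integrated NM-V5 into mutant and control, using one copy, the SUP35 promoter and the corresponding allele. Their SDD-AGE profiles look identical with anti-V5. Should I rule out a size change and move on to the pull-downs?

Best answer: Don't rule it out until you have run the strains without NM-V5. The fragment is incorporated into aggregates and can abolish a size difference caused by the mutation. This can happen with all three of your precautions in place, and the false negative can be perfectly reproducible.

Here is the order I would work in.

1. Thaw the parents from before the integration. Compare them by SDD-AGE at matched protein levels and blot for Sup35 itself. This matters most, because it tells you what the deletion does alone.

2. For pull-downs, make full-length tagged versions of both alleles, with the small epitope between M and C.

3. Put those strains and the untagged parents on one gel. Proceed only if the tagged pair differs in the same direction and by about as much.

4. Work out how much Sup35 is soluble. Heat samples in SDS at 53°C or 100°C, run SDS-PAGE, and take s as the 53°C signal entering the gel divided by the 100°C signal. With your validated tag, binding is co-captured Ssa1 / [captured Sup35 × (1 − s)]. Otherwise, extra soluble protein could look like weaker binding.

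5. If the parents differ little or not at all, give them 3 mM guanidine hydrochloride for roughly 12 hours, without curing them. Wash, then follow seed numbers over time. A slower rebound, together with larger aggregates and higher s, indicates a fragmentation defect as long as conversion is unchanged. Counting seeds only at steady state may miss it, and a weakened Hsp104 allele may amplify it.

Your colony color doesn't prove that something is being masked. The effect is known for just one deletion in strong [PSI+] in one background, and some mutants look the same either way. At present you have no detectable difference in cells containing NM-V5.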